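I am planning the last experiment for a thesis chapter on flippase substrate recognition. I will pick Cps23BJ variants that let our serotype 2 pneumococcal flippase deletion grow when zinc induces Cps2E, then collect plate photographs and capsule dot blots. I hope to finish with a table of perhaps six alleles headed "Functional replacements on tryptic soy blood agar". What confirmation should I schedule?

The customary confirmation is retransformation plus a capsule test, but that passes variants that work only with induced entry. Expect about two-thirds of yours to fail with Cps2E under native control.

Schedule a retest in that background. Put each allele at the native flippase locus while expressing an inducible native flippase, then spot dilutions on your agar with and without inducer, beside native and unmutated Cps23BJ controls. Delete the inducible copy from uninduced growers. Put only those that still grow and make capsule under your heading.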